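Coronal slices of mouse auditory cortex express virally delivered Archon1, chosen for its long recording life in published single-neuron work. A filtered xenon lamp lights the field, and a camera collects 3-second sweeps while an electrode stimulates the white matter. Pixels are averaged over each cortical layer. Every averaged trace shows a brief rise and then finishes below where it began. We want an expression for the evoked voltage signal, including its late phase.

A layer average collects indicator light I and background light B, so without stimulation it reads U(t) = I(t) + B(t). If the indicator supplies a fraction w of the starting light, the fractional loss is

L = w × L_I + (1 − w) × L_B.

In a laser-lit cell, w is high, so photostability mostly describes L_I. A lamp excites Archon1 weakly, lowering w and letting background matter more. Its reputation therefore cannot predict L. Expect dim recordings that lose several percent per sweep, potentially more than with ArcLightD or chi-VSFP. The evidence is limited and fading autofluorescence is an untested explanation, so image unlabeled slices through the same filters to estimate B.

Stimulation adds a response R, giving S(t) = U(t) + R(t). Record U in each field with matching illumination and duration. Before filtering, report 100 × (U_start − U_end) / U_start, resting brightness and absolute loss. Then calculate

ΔF/F = [S(t) − U(t)] / F_rest.

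An independent unstimulated sweep has R = 0, so the same correction should flatten it. Distrust any late dip no larger than what remains.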